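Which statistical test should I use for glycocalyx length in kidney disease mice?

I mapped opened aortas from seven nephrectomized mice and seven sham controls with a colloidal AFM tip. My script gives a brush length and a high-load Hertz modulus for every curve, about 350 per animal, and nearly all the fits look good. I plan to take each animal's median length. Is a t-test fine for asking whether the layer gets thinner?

Testing per animal is right, but change what you summarize. Dissected aorta has bare areas among the coated ones, and a good fit doesn't prove a brush is present. An uncoated cell that gets stiffer as you push will fit nicely as a short brush with a high modulus. Your median then depends on how much surface is bare, even when the remaining coat is unchanged.

Restore any curves you rejected for having no modulus plateau. Plot log length against log high-load modulus, fit a two-component Gaussian mixture with plenty of restarts, and label each curve by its likelier component. Treat the short, stiff group as bare: throw away its brush parameters and refit its modulus near contact.

Now compare two numbers per mouse, namely the proportion of curves in the long, soft group and that group's mean log length. Only the second addresses thinning.

This approach rests on few animals, and the software always finds two groups. Check that yours are distinct and form patches rather than speckle. Ideally, also confirm that mild hyaluronidase digestion shifts curves into the bare group.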